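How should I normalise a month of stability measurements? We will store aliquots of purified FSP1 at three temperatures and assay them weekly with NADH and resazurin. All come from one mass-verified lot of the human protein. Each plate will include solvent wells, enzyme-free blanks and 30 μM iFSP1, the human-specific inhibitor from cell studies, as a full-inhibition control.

A high dose and a species label borrowed from cells can be an awkward combination, because selectivity may be limited with purified proteins. In this assay, iFSP1 inhibits mouse FSP1 with an IC50 around 13 μM, versus 0.33 μM for human. At 30 μM both lose much of their activity, so telling them apart calls for about 2 μM and limits drawn from matching curves.

That trouble requires a second enzyme that you are counting on to resist. Every aliquot of yours is human, and you want it switched off. Your dose should leave only about 1%.

Keep the 30 μM control. Subtract each plate's enzyme-free blank, divide the solvent-well rate by the starting rate for that lot, and plot the fraction against storage time for each temperature.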